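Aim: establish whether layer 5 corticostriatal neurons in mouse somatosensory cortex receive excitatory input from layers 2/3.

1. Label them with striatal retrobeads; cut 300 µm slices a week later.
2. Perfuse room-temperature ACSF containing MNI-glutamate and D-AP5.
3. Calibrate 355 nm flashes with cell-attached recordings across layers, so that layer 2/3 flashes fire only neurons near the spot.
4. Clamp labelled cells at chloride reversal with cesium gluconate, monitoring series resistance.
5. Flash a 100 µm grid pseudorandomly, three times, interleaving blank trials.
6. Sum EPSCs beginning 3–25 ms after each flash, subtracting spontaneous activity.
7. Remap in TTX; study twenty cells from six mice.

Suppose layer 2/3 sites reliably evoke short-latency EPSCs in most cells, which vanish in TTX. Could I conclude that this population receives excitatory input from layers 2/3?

Let's work out what else could produce an inward current after a flash in layers 2/3. The obvious candidate is glutamate acting directly on the recorded cell, whose apical dendrite passes through those layers. Timing alone would not fully exclude that, since dendritic filtering can delay a direct response. However, direct responses persist in TTX, whereas ours vanish, so they depend on action potentials. Dendritic sodium channels could amplify a direct response, but blocking them should leave the underlying glutamate current visible.

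We then need to know whose action potentials these are. Flashes might fire other layer 5 neurons through their apical dendrites, and those neurons could excite our cell. TTX would abolish that too. This is where the cell-attached calibration across layers matters, because it establishes that these flashes fire only neurons near the spot. The same calibration argues against a relay through deeper layers, and D-AP5 further limits recurrent excitation. Passing axons are unlikely sources because uncaged glutamate, unlike an electrode, does not normally fire them.

Could the events be inhibitory or spontaneous? Holding at chloride reversal makes GABA-A currents small. Imperfect clamp of distant dendrites distorts amplitudes, but is unlikely to turn inhibition into reliable, fast inward currents. Blank trials and subtraction handle spontaneous events, while pseudorandom ordering limits interactions between neighbouring flashes. Slicing cuts connections and room temperature alters release, but these chiefly affect the strength we measure and would not readily invent a pathway.

Finally, retrobeads identify the cells by their striatal projection, and our claim is only that they receive this input. We are not claiming that it is their strongest input, that they receive more than their neighbours, or that every event is monosynaptic.

So yes, with that result we could conclude that this population receives functional excitatory input from layers 2/3, and I would go ahead as planned. I am quite confident, because the calibration and TTX remapping together leave little risk from the main alternative explanations.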